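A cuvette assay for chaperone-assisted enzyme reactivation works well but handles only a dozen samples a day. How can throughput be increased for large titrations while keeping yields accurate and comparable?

Move to a kinetic assay in 96-well plates, keeping the cuvette as your reference.

1. Refold in low-binding plates, adding denatured enzyme to the chaperone series with a multichannel pipette. Mix immediately and consistently, because mixing affects aggregation, and equalise storage buffer across wells.

2. Put native enzyme, unassisted refolding and chaperone-only blanks on every plate. Calculate yields against native enzyme in matching buffer and volume, which cancels path length and daily variation.

3. Transfer about 10 µL into 190 µL of prewarmed assay mix and read every 10 to 15 seconds, for three minutes if there is no lag. An ATP-independent chaperone may delay an oligomeric enzyme's assembly, as trigger factor does with GAPDH, so early slopes undercount yield. For such pairs, pilot the highest chaperone concentration for 30 to 60 minutes. If it accelerates, record all wells past the lag and fit each one's steepest linear segment. Start only a few columns at once, with a fixed delay, since refolding can continue after dilution. For ATP-driven chaperones, quench first with EDTA or apyrase if your assay tolerates it.

4. Use three independent refolding reactions per condition, vary their positions and seal the plates during incubation.

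5. Validate with a native enzyme dilution series and a dozen samples measured both ways, aiming for agreement within about 10%.

Expect roughly 24 conditions in triplicate per plate and several plates a day. Check first that recovery has plateaued at the highest chaperone concentration, or slow folding will look like low yield. Without a plate reader, use staggered starts and a multicell changer.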